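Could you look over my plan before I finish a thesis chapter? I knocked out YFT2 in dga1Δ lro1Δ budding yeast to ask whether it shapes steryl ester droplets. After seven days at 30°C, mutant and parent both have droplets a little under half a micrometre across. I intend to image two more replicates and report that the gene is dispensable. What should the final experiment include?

Change the growth temperature before collecting more images. At 30°C your background makes only a few small droplets, and even a seipin knockout looks close to normal, so further replicates could simply repeat a false negative. A day at 37°C increases steryl ester and droplet number enough to expose the seipin defect. You do not need the week.

1. Start overnight precultures of the parent, yft2Δ, and a sei1Δ control in the same background, with at least three biological replicates each.
2. Dilute to OD600 0.1 in synthetic medium containing 2% glucose and no inositol.
3. **Shake at 37°C and 200 rpm for 24 hours**, keeping duplicates at 30°C. Verify stationary phase and viability, because a heat-sensitive mutant would confuse the comparison.
4. Add BODIPY 493/503 to 1 µg/mL and take confocal stacks through entire cells, at super-resolution if you can.
5. Threshold maximum projections and split touching droplets by watershed. Accept circularities of 0.8–1.0, use each fitted ellipse's major axis as its diameter, and look through the rejects for clusters.
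6. Size about 1,500 droplets per genotype. Count droplets in 100 or more cells, recording zeros too.
7. Plot diameters in 0.05 µm bins and rank Gaussian and log-normal fits by Akaike's information criterion. Expect a roughly Gaussian parent, while sei1Δ gains tiny and supersized droplets that a mean can hide.

Report no detectable effect only if the warm parent has more droplets and sei1Δ is clearly disturbed. YFT2 need not respond as seipin complex genes do, and warming also shifts phospholipids, acyl saturation, and diacylglycerol. For an unheated check, delete it in a strain lacking all four neutral lipid acyltransferases and carrying galactose-inducible ARE1. Grow in raffinose, add 2% galactose, and follow droplet formation. Most control cells should have droplets within an hour, whereas seipin mutants start late and look abnormal at 24 hours.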